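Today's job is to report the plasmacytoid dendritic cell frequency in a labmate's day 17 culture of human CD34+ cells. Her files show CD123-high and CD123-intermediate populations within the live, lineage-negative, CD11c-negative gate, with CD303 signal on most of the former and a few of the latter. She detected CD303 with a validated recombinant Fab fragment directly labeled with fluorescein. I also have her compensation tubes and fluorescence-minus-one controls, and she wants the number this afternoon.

Is there a reason to distrust those intermediate events? In these cultures, false CD303 staining arises when cells catch an antibody by its Fc region, probably using CD64, or bind a cyanine tandem dye. That would call for human IgG plus a commercial blocker. Her reagent is a fluorescein-labeled Fab, however, so it has neither feature, and extra blocking has nothing to fix.

I'll compensate, set the threshold from the fluorescence-minus-one tube, and divide the gated CD123-positive CD303-positive count by total live cells, listing the two CD123 subsets alongside.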